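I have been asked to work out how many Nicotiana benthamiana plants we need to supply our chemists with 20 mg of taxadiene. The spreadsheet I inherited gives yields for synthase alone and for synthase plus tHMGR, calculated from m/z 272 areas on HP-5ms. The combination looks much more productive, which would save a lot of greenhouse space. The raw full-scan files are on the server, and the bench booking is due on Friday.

I need a tHMGR-only extract before trusting that yield. HMGR, especially truncated, drives up a leaf compound that nearly overlaps taxadiene and shares its 272, 257, 122 and 107 ions. If that explains the gain, I would grow far too few plants.

Today I will search the peak fronts for its additional ions at 218, 203, 175 and 147, then compare them with the control when it is ready. If they match, I will separate the peaks and recalculate from taxadiene alone. Friday's booking will use the synthase-only yield.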